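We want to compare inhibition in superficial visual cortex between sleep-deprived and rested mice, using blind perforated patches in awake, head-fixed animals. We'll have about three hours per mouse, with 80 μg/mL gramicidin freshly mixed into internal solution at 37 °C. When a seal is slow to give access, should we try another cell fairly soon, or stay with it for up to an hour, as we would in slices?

Best answer: Staying put feels economical because you have already invested in the seal. What matters, though, is the chance that an attempt will succeed given that it hasn't yet. When that chance drops to almost nothing early on, and another try is available, persistence costs opportunities and buys nothing.

For you, an hour on one unresponsive neuron is a third of that animal's session. It also pushes any later recording an hour further from the end of sleep deprivation. You would finish with smaller groups and a weaker comparison, and might overlook a real difference.

In living mouse cortex, a warm, fresh mix at your concentration gives usable access within about ten minutes of sealing when it is going to work. Patches that haven't reached 100 MΩ by then are reported never to become usable. That is practical experience from one group, and the reason for it is unknown.

Go with your first option, and use the same rule in both groups. Log series resistance at least once a minute from the gigaseal, start when it flattens below 100 MΩ, and replace the pipette if it is still higher at ten minutes. Plot your early attempts, failures included. If most fail, remake the solution first. If successes bunch near the deadline, follow a few slow patches further, and extend the limit only if they give usable recordings.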